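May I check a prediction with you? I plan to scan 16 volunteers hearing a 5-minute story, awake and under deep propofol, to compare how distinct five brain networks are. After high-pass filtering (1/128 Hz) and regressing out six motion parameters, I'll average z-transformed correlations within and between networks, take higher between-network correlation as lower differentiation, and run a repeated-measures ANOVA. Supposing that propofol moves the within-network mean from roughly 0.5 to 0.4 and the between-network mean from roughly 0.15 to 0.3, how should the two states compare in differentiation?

The networks should be less differentiated under propofol than awake.

Your measure, between-network correlation, doubles from about 0.15 to 0.3. My first thought is whether that could just be an overall rise in connectivity, since a raw correlation can climb without the boundaries between networks getting any weaker. But a general rise would lift the within-network mean too, and yours falls. A general scaling down wouldn't fit either, because it would lower both.

Let me try the relative versions. The within-minus-between gap shrinks from about 0.35 to 0.10, and the between-to-within ratio rises from 0.30 to 0.75. Working in Fisher z gives much the same picture, with the gap going from roughly 0.40 to 0.11. So the choice of definition doesn't affect your prediction. Awake, regions are much more closely tied to their own network than to others, and under propofol only slightly more.

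Provided the shift is reasonably consistent across your 16 volunteers, the ANOVA should show an effect of state, with higher between-network correlation under propofol.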